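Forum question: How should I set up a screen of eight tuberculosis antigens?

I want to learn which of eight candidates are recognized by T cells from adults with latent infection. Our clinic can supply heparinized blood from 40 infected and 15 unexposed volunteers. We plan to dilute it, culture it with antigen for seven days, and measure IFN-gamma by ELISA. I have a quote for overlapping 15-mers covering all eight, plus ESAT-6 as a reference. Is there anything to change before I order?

Best answer: Most people would order those peptides, since they avoid bacterial contaminants and work well overnight. In a week of whole blood culture, however, they can give little or no IFN-gamma even when donors recognize the antigen. That response needs sustained stimulation of proliferating cells, and blood proteases probably destroy short peptides too soon. Order recombinant proteins instead.

1. Specify low endotoxin. Exposure in EU/mL equals EU/mg × µg/mL ÷ 1,000. Aim below about 0.1 EU/mL, which means under 20 EU/mg at a dose of 5 µg/mL.
2. Dilute blood 1:5 in RPMI with glutamine. Mix 100 µL with 100 µL of 10 µg/mL protein, giving 1:10 blood and 5 µg/mL antigen. Pilot this plate version, because it is scaled down from 1 mL cultures.
3. Include medium, mitogen, ESAT-6 protein, and an irrelevant protein produced the same way. Mitogen alone cannot tell you whether an antigen survived.
4. Incubate for seven days at 37°C in 5% CO₂, harvest the supernatant, and subtract each donor's background.
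5. Set positivity thresholds using your unexposed volunteers. Protein responses in that group suggest contamination or cross-reactivity.

The evidence for this advice is preliminary, results differ between labs, and degradation is unproven. Endotoxin may also exaggerate the advantage of protein. Before placing the full order, therefore, test ESAT-6 as both peptides and protein, overnight and at seven days, in a few infected and unexposed donors. If the peptides work only overnight, suspect a format artifact.

If you can afford only peptides, change to overnight whole blood or ELISpot, accepting that these favor circulating effector cells. Raising or repeating the peptide dose is an untested fix. Never rank a peptide candidate against a protein candidate, and never drop one solely because its peptides were negative at day seven.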